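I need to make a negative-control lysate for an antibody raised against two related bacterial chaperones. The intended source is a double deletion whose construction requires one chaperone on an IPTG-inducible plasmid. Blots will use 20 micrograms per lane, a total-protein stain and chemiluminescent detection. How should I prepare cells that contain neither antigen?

Unequal loading is the usual objection to an empty lane, but the total-protein stain covers that.

What catches my attention is the gene copy left over from strain building. It is easy to treat such support as permanent, though trouble obtaining a mutant doesn't establish that it would die unsupported. As long as the copy stays, it can leak.

If I merely omit IPTG, residual chaperone could give a faint band. I might call that cross-reactivity and reject a good antibody.

The finished strain may not need the plasmid, so I'll attempt curing first. After freezing a reference, I'll passage several cultures in rich broth without antibiotic or IPTG and pick the earliest sensitive colonies. PCR should show both deletions and no plasmid or internal gene fragment. I'll sequence the parent, intermediate and cured genomes, and test any stray mutation by adding the gene back and by disrupting it separately. If the null is sound, I'll make the lysate from it in additive-free broth.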